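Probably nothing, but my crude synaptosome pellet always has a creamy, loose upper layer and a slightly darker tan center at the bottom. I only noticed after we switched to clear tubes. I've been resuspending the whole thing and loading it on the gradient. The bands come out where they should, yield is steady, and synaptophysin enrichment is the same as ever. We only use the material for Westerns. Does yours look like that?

That's just how a crude synaptosome pellet normally looks. The loose, creamy layer is mostly synaptosomes with some myelin, and the firmer tan center is rich in free mitochondria, whose cytochromes give it the color. The clear tubes have simply made it visible.

Keep resuspending and loading the whole thing. Some protocols leave the dark center behind to reduce mitochondrial carryover, but your gradient already separates out most free mitochondria. With steady bands, yield and synaptophysin enrichment, there's nothing to fix, and sticking with your method keeps new Westerns comparable with the old ones.

The loose layer slides easily, so pipette off the last of the supernatant now that you can see where it sits.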